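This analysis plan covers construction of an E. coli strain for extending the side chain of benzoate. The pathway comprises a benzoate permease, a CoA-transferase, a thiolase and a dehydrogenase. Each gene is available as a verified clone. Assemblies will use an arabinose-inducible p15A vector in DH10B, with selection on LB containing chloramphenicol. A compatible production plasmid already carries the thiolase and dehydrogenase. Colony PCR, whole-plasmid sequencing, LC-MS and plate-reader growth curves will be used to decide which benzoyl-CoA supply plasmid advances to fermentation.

The primary candidate will contain all four genes. A plasmid with only the permease and transferase is simpler, but it may be unrecoverable. Basal expression, acting on trace benzoate derivatives from yeast extract, could strand CoA in thioesters the host cannot process. The thiolase and dehydrogenase provide an outlet through more labile thioesters, and they need only keep pace with that trace input.

1. The design review will flag every final or intermediate plasmid that permits import and activation without CoA release. LB will be classed as potentially containing substrate.

2. The review will confirm that the host provides the consumers' cosubstrates. Here these are acetyl-CoA and a reduced nicotinamide cofactor, both of which are native.

3. The consumer genes will enter the p15A vector first, followed by the permease and transferase. Their duplication on the production plasmid will be accepted.

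4. Recovery will be reported as sequence-correct clones divided by clones examined. The two-gene design will be attempted only as a diagnostic, with equal portions plated on LB and on defined medium that meets the strain's requirements. Better recovery on defined medium would support a role for medium-derived substrate. Repeated failure will end work on that design without expanded screening.

5. A clone will advance only after both functions are demonstrated, since inactivation of either could also relieve toxicity. Thioester formation will be assayed in extracts by LC-MS. Uptake will be assessed from growth at 0, 1, 3 and 10 mM benzoate, with and without arabinose, against a matched permease-free control. Permease-dependent inhibition will count as evidence of uptake, and its appearance without arabinose as evidence of leak.

No expected success rate is specified, because the supporting evidence is only qualitative. CoA depletion remains a hypothesis, and neither defined medium nor tighter repression is an established remedy.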